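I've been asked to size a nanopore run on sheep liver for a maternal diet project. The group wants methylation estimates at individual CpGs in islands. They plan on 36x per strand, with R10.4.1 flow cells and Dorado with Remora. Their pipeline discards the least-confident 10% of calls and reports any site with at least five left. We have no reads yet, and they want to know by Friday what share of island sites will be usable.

I should budget for losing about a tenth of island sites, beyond ordinary coverage gaps. Random thinning predicts under 1%, but failures cluster, probably because certain sites look ambiguous in nearly every read. Extra depth may rescue few. The lost sites appear to be mostly unmethylated, so the survivors could overstate methylation. This allowance rests on thin evidence and may not transfer to sheep. On our first reads, I'll fix one genome-wide threshold and count the fraction of all island sites with at least five calls before filtering but fewer afterward.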